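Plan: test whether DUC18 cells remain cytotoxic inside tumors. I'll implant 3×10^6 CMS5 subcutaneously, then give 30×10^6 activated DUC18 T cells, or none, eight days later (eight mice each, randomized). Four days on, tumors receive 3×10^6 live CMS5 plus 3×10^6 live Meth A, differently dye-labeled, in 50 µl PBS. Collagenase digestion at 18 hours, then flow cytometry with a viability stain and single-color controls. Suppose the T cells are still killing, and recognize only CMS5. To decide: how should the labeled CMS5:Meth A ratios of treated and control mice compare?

I'm starting with two labeled populations that enter each tumor at about 1:1. They share an injection, so leakage and overall losses during digestion should affect both together. If DUC18 cells kill only CMS5, they remove cells from the numerator while leaving the denominator largely intact.

I do wonder whether adding six million live cells disturbs the tumor I'm trying to study. That is twice the original inoculum, and it could alter growth over several days. Here, though, the cells have only 18 hours, enough for about one division at most, and they enter a tumor that has been established for twelve days. Both groups receive the same injection, and I'm measuring labeled cells rather than tumor size. To erase the difference, the injection would have to shut down killing almost completely or keep nearly all targets away from T cells. Some local disruption could reduce the measured effect, but complete protection seems unlikely after such a large transfer.

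I also need to consider that CMS5 and Meth A may differ in survival, division or recovery. That could move the ratio away from one without any killing, but the mice without T cells supply that baseline. Inflammation in treated tumors might shift it somewhat further, although a modest growth difference over 18 hours is unlikely to rival active cytolysis, and one division won't dilute a bright label out of its gate.

I therefore expect the live labeled CMS5:Meth A ratio to be clearly lower in treated mice than in controls. I would calculate specific killing as 100 × (1 − treated ratio/control ratio), using the measured control value. For illustration, ratios of 0.4 and 1.0 would mean 60% specific killing. The plan is suitable for testing whether the T cells remain cytotoxic inside the tumor.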